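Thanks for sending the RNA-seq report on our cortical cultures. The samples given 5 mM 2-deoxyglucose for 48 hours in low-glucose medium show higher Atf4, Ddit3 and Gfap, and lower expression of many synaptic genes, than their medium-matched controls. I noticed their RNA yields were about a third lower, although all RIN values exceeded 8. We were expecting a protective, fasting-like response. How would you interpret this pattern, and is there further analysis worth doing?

The pattern looks more like sustained stress, probably with some neuronal loss, than a protective fasting response. Atf4 and Ddit3 point to the integrated stress response. In low glucose, 5 mM 2-deoxyglucose (2DG) is a strong dose that can both deplete energy and cause ER stress by disrupting N-linked glycosylation. Glucose that sustains your controls can become inadequate once 2DG competes with it.

Higher Gfap, lower synaptic transcripts and reduced yield together suggest fewer neurons, leaving astrocytes a larger share of the RNA. Reactive astrocytes and synaptic downregulation in surviving neurons could also contribute. Good RIN values don't exclude death, since dead cells wash away and the survivors supply intact RNA.

Further analysis is worthwhile, starting with cell identity markers. Compare neuronal genes (Rbfox3, Tubb3, Map2) with astrocytic ones (Aldh1l1, Slc1a3, Sox9) and reactivity genes (Lcn2, Serpina3n). A broad neuronal fall with a broad astrocytic rise favours changed composition, whereas selective synaptic or reactivity changes favour regulation. Deconvolution can support this, although stress distorts its estimates.

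Next, examine Hspa5, Dnajb9 and Xbp1 splicing for ER stress, Asns and Trib3 for ATF4 activity, and Bbc3 for pro-apoptotic signalling. Check Bdnf and fatty acid oxidation genes for any adaptive component, and see whether the lowest-yield treated samples show the largest shifts.

Bulk RNA-seq can't settle cell loss, so the most useful next step is counting NeuN-positive and Sox9-positive cells per area in sister cultures, with a dead-cell stain. If neuron numbers hold, the synaptic decrease is more likely to be real regulation.

For a repeat, try 0.25, 0.5 and 1 mM 2DG at 6, 24 and 48 hours, measuring medium glucose to make sure it doesn't run out. Also try 10 mM glucose at your original glucose to 2DG ratio, with its own control, since the same ratio can be less toxic when glucose is plentiful. Include 1 mM mannose with 2DG, since rescue would implicate glycosylation. Before sequencing again, confirm that a tolerated dose actually protects against a challenge. If none does, try moderate glucose reduction with beta-hydroxybutyrate.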